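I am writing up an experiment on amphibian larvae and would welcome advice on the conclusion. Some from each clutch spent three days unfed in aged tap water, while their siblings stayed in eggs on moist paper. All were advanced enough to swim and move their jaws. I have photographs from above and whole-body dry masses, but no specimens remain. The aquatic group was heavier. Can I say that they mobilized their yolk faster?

Your data support a narrower sentence: "Larvae grew more in water, which may reflect yolk use, incidental feeding or both." Add that the masses include any gut contents. Unfed larvae can take in biofilm and debris, sometimes filling the gut within two days, and photographs from above will not settle whether yours did.

How much this adds to growth is unknown. If it supplied a fraction f of the gain, apparent yolk efficiency would be multiplied by 1/(1 − f), so a fifth would inflate it by a quarter.

To make the stronger claim, repeat the work, sampling at separation and at closely spaced, matched ages. Above all, view the guts of both groups from below under magnification, dissecting if necessary. Note yolk, swallowed matter and feces individually. Compare dry yolk loss per day and dry tissue gain only over the period before swallowed matter appears. Rinsing the larvae, filtering the water and changing containers often may extend that period, but confirm it by checking the guts again.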